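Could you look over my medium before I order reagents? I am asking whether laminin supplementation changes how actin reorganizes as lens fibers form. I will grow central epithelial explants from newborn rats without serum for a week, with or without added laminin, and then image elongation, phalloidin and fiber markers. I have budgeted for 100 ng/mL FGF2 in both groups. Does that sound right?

Yes, order enough for 100 ng/mL. That concentration is excessive when the aim is to preserve equatorial fibers in whole mouse lenses for a day, where about 1 ng/mL suffices and more can suppress protrusions and crowd the tips. You are starting from central epithelium, which needs a high dose to form fibers at all. Give both groups the same FGF2 batch, renew their media together and include explants without FGF2 as undifferentiated controls. Once elongation and fiber markers confirm induction, compare actin with and without laminin as planned.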